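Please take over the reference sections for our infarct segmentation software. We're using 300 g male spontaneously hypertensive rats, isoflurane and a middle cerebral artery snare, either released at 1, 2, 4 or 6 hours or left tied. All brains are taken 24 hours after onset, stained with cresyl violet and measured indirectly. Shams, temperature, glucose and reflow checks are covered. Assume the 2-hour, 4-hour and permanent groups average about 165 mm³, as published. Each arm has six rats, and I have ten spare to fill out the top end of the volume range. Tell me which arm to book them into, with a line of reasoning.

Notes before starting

The reflex is to put the spares in the permanent arm, on the grounds that the longest ischaemia makes the largest infarct. But the figures I've been given say that two hours, four hours and permanent occlusion all yield about 165 mm³. These hypertensive rats have poor collaterals, so the threatened cortex is lost early. More permanent animals would mostly add sections of a size already supplied by eighteen rats. The one-hour arm should be smaller, if anything.

Could I get large lesions from scatter alone? The two-hour group may vary more, but near a plateau that variation probably runs downwards, through occasional salvage. Swelling won't help either, because indirect measurement works from surviving tissue and largely cancels oedema. Nor does lesion age separate the arms, since every brain is collected 24 hours after onset.

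That leaves six hours, the only long occlusion without a stated mean. It is tempting to interpolate between four hours and permanent, but that assumes reopening the artery can only help or do nothing. By six hours there is essentially nothing to rescue, and the microvessels have been badly injured. Restoring flow at hypertensive pressure could cause barrier breakdown, bleeding and inflammation that kill marginal tissue which would survive with the snare left tied. Eighteen hours of reflow gives that time to develop. The vascular territory may still cap the volume, but then I would get about 165 again and lose little. The real downside is early death or haemorrhage that spoils the sections.

I'll book the ten into the six-hour arm, explaining that the other long occlusions share a plateau, whereas late reperfusion should at least match it and may exceed it, though results on such an overshoot differ between laboratories. I'm fairly sure the infarcts won't be smaller, and only about evenly confident they'll be usefully larger. I'll run that arm's original six first, so that deaths or unusable sections show up before the spares are spent.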